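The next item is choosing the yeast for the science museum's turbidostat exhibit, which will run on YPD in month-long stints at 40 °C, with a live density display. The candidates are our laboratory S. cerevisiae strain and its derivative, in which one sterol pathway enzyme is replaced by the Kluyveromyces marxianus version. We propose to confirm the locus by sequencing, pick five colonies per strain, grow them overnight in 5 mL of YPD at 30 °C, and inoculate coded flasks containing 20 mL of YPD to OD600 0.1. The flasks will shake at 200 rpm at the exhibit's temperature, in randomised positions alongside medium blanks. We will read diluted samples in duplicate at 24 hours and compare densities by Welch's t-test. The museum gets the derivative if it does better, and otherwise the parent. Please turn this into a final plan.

A turbidostat keeps diluting its culture, so we need a yeast that goes on dividing at 40 °C for weeks. Would a higher density at 24 hours show that? It might, but we could also get it from a strain that recovers sooner from the temperature jump, or coasts further on what it built at 30 °C before stalling. Going from OD600 0.1 to 3 takes only five doublings. Since 40 °C is near the limit for laboratory S. cerevisiae, and inherited sterols take several generations to dilute out, early growth followed by arrest seems a real risk, though we can't say for which strain. Both could give respectable readings and then fail in the museum.

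Could the incubator or the reader create a difference? Randomised positions and coding make that unlikely, while blanks and dilution cover medium colour and detector saturation. Five colonies should expose an odd clone. Heat-swollen cells could inflate a single reading, but swelling cannot keep restoring turbidity after repeated dilution, so passaging would settle that too.

We'll keep the sequencing, five colonies per strain, overnight cultures and coded, randomised flasks with blanks at 40 °C and 200 rpm, but replace the single endpoint with five days of serial transfer. Starting at 0.1, we'll read in duplicate morning and evening and dilute into 20 mL of prewarmed YPD, adjusting the inoculum to keep densities below about 1. Each colony will contribute one value to Welch's test, its doublings per hour over the final two days. The museum gets the derivative if it is significantly faster and otherwise the parent, provided the chosen strain is still growing steadily. If neither is, the exhibit needs a lower temperature.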